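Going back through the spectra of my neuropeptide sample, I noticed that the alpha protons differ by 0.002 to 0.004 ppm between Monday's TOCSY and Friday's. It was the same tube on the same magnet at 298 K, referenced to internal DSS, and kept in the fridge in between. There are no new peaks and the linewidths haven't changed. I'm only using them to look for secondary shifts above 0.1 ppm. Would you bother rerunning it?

No, I wouldn't rerun it. Differences of 0.002 to 0.004 ppm amount to only about 1 to 2 Hz at 600 MHz, which is within normal peak picking precision for a TOCSY and at least 25 times smaller than your threshold. With no new peaks or broadening, nothing suggests that the sample has changed.

Use whichever spectrum has cleaner water suppression around the alpha protons, and report the shifts to two decimal places. Your choice of random coil values matters much more, so use a set with neighbouring residue corrections appropriate to your pH and temperature, and look for runs of three or four residues deviating in the same direction.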